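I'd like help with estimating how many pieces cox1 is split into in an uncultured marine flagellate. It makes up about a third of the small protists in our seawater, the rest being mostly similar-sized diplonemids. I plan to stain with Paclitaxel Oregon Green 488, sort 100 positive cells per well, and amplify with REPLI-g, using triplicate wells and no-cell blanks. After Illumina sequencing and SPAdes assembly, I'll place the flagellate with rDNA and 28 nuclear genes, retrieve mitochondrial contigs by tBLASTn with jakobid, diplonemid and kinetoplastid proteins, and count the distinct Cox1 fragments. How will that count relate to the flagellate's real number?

Fluorescent paclitaxel binds microtubules, which are common to eukaryotes, and diplonemids have a substantial corset of them beneath the cell membrane. Neither the stain nor cell size should therefore separate your flagellate from its neighbours. If they stain comparably, each well will hold roughly 33 target cells and 67 others, and REPLI-g will amplify them all.

Could the diplonemid contribution be small enough to ignore? Here they are the majority, and they carry unusually abundant mitochondrial DNA, much of it on small circles that amplify well by this method. Their cox1 is itself fragmented, into nine pieces in Diplonema papillatum, and your diplonemid queries will readily retrieve such pieces.

Your count will therefore combine fragments from several species and will probably overestimate the flagellate's number, perhaps greatly. Even an intact cox1 could appear to be fragmented. The rDNA and 28 nuclear genes can show that your organism was present, but cannot link a mitochondrial contig to it. Triplicates will reproduce the mixture, and clean blanks won't reveal it.

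Sort one cell per well instead, amplify, and screen by 18S sequencing. Roughly a third of successful wells should be your target. Assemble several separately, check that each contains only one eukaryote, and count the fragments that recur and tile Cox1 without substantial overlap. If parts of the protein remain uncovered, treat that count as a minimum.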